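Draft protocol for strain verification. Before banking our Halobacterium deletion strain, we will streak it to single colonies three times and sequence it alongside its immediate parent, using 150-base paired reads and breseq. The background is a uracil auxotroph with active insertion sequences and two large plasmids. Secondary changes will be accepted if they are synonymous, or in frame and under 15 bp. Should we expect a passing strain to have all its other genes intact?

Comments. Old differences between the laboratory stock and the published reference need not confuse you, since the parent is being sequenced too.

The weaker point is that acceptance rests on the reported size of a change, which is reconstructed from short fragments of a repetitive genome. If new DNA is longer than the fragments and identical to DNA elsewhere, most of it can be assigned to the wrong address. The reported size then covers only what is left over.

For many insertion sequences, the leftover is a short target site, duplicated on either side of the element. Probably for this reason, breseq can print "(9 bp)1→2", with no element named, where a kilobase has gone in. Your rule would pass that strain, and the effects of a second broken gene could later be attributed to your deletion. A pass therefore doesn't yet establish that the other genes are intact. Add these steps before banking:

1. Flag all new short duplications, and hold those of about 8–11 bp as probable insertions, whatever their frame.
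2. Examine the raw reads. Both copies side by side, with unique sequence at each end, indicate a tandem duplication. Flanks running into opposite element ends indicate an insertion.
3. Amplify each held site from strain and parent with unique flanking primers, allowing extension for several kilobases.
4. If the product has grown, typically by 0.5–2 kb, record the gene as interrupted and choose another clone.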